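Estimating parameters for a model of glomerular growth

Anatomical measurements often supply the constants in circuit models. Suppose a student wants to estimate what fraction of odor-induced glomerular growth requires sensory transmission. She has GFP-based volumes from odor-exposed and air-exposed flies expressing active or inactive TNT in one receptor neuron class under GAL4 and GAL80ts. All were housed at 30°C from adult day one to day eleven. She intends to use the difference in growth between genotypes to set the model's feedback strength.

Ten days at 30°C, begun in day-old adults, is the detail that would stop an experienced fly anatomist. TNT can injure axons as well as silence them, and both youth and high expression make this worse. Injured terminals would probably occupy a smaller or distorted volume. The model would then count damage as transmission-dependent growth. Subtracting the inactive control does not help, since that protein has neither action.

The parameter should come from a new cohort given less toxin. Flies are raised at 17°C, aged there for some eight days after emergence, and warmed only to 27.5°C for a four-day odor or air exposure. Each volume is divided by the median for air-exposed flies of the matching genotype before growth is compared.

These conditions reflect experience in just one neuron class, and some damage may remain. The student should examine coded images for beaded, broken or absent axons, and verify the block through projection neuron odor responses, because residual transmission would also bias her estimate. Only data from the lightest induction that blocks output should enter the fit.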